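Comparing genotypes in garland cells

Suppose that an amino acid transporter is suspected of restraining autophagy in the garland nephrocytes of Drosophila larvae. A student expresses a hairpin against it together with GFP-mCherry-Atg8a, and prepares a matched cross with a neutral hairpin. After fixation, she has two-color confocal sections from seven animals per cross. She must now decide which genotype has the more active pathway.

A quick tally of bright spots could rank the genotypes backwards. Nephrocytes apparently consume this reporter so rapidly that active cells fade, yielding neither large countable autophagosomes nor trustworthy mCherry fluorescence.

Instead, trace each entire cell, measure its mean GFP and subtract background. Average the cells from each animal, then divide by the mean of the control animals. A result under one points to more autophagy.

This behavior has not been seen consistently across laboratories. Before relying on it, confirm that your cells darken with Tor knockdown and brighten with Atg5 knockdown.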